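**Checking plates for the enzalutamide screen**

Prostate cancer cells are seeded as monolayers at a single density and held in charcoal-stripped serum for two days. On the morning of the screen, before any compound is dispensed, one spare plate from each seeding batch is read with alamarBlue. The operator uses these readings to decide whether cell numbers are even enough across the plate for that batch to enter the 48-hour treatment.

Fluorescence can misrepresent cell number once androgen-deprived cells have been exposed to enzalutamide or abiraterone acetate, because treated cells can give more signal without becoming more numerous. The spare plate has received neither drug, and all its wells share the same medium and history. Use its fluorescence as the usual guide to relative cell number. This check needs no parallel DNA assay.

1. **Inspect the plate under the microscope.** Clumps, bare patches and contamination are easier to recognise by eye than from a reading.

2. **Add reagent to 3% in all wells, including medium-only blanks.** Keep the volumes identical, since uneven dye delivery would look like uneven seeding.

3. **Incubate for two hours, or for the time established by titrating this line.** The signal must remain in the linear range, or crowded wells will look too similar to sparse ones.

4. **Read the plate at one gain setting and subtract the mean blank.** Background adds to every well and makes the relative variation look smaller than it is.

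5. **Calculate the coefficient of variation as 100 × standard deviation / mean.** Use all the seeded wells, so that the figure represents the whole area used in the screen.

6. **Compare row means, column means, and edge wells against inner wells.** Stripes suggest a dispensing fault, while a rim effect suggests evaporation or uneven temperature. Either could later be mistaken for a dose response.

7. **Release the batch if it meets the screen's uniformity limit and shows no spatial pattern.** Otherwise, correct the fault and reseed, because starting differences will carry through to the endpoint.

8. **Record the result and discard the spare plate.** Its purpose is served, and the screen should use cells that have not already been incubated with dye.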